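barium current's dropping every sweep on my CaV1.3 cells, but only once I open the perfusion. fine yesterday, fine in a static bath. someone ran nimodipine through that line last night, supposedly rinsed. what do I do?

It's very likely leftover nimodipine. It soaks into plastic and silicone tubing, survives a saline rinse and leaches back out, so opening the perfusion doses your cells. CaV1.3 is less sensitive than CaV1.2, but carryover can still block it.

Replace that line, including the reservoir, stopcock, filter and tip, and discard any solution that sat in it. Swap the manifold too if you can. Wash whatever you can't replace with 70 to 100% ethanol if the material tolerates it (acrylic doesn't), then plenty of water and external. Clean the chamber and start a new coverslip, since washout from exposed cells can be slow and incomplete.

To confirm, get a static baseline, then perfuse fresh barium from a new syringe and tubing at the same rate for five minutes. If that holds and the old line knocks the current down, you have your answer. Stronger block when holding at -50 mV than at -90 mV also fits nimodipine.

If the clean line does it too, suspect the flow itself. Watch access and holding current, slow to about 0.5 to 1 mL/min and move the inlet away from the cell. If those are steady, remake the external.

For today, a temporary gravity line or a static bath in a clean chamber will keep you recording. Label the old tubing for dihydropyridines only, and flag anything recorded through it since last night.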